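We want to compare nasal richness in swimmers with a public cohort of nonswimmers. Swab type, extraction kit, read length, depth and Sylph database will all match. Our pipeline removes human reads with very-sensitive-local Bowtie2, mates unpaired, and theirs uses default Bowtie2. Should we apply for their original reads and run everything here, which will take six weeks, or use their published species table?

Most people would worry first about extraction bias between cohorts, but you will be using the same kit.

The remaining mismatch is in how much gets rejected before anything is counted. When detection hangs on a few observations, a tougher rejection rule can turn many presences into absences. If that rule applies to just one group, its effect is indistinguishable from a property of the group.

Your swimmers would get the tougher rule, so the published table would make pool water appear to strip species from the nose even if it did nothing. The loss probably comes from bacterial reads caught by short local matches, from the removal of human reads that support spurious species, or from both. Neither pipeline is established as giving the true count.

Spend the six weeks. Your settings can leave only about a third of the nasal species that Sylph reports after default filtering, which could easily swamp any effect of swimming. Similar abundance plots would offer no reassurance, because it is mainly rare species that disappear.

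Process both cohorts against T2T-CHM13 twice, first with default end-to-end alignment and then with `--very-sensitive-local` on unpaired mates, starting from the original reads each time. Drop a pair whenever either mate is removed, and use one Sylph configuration throughout. Record 1 − (sensitive count / default count) for each person. Compare swimmers with nonswimmers only within a filter, and claim a difference only if it holds within each.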